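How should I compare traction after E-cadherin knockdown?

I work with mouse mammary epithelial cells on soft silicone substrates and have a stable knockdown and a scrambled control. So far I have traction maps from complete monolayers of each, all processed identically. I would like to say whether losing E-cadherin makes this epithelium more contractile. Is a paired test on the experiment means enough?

That test answers whether traction differs in complete monolayers. Your broader claim needs a second coverage, because controls can lose roughly two thirds of their traction as the last gaps close. A knockdown that stays at an intermediate value would look weak in open sheets and strong in closed ones.

Grow both lines side by side to about 80% and 100%, adjusting seeding to keep culture time equal. Start with two or three substrates per condition in three or more independent runs. Never count almost closed fields as closed.

Take root mean square traction, T, under the cells, averaging by substrate and then run. Compute ln(T_knockdown / T_scrambled) at each coverage, subtract the 80% value from the 100% value, and put a confidence interval on that difference across runs.

Then plot absolute T against coverage and cell density. If only the controls fall, report a missing drop at confluence, provided the knockdown's flatness is precisely estimated and its signal exceeds noise. Support for such reversals is limited to MEK-inhibited kidney cells, so let these plots decide for your line.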